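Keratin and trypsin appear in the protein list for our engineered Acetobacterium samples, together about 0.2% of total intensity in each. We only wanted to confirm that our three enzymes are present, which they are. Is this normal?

Yes, that's normal, and 0.2% is low. Trypsin comes from the digestion itself, and keratin comes from skin, hair and dust during handling. Both appear in almost every proteomics run, and at that level they don't affect your conclusion, so there's no need to repeat anything.

Filter them out as contaminants and report your three enzymes, ideally with at least two unique peptides each at the usual 1% false discovery rate.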